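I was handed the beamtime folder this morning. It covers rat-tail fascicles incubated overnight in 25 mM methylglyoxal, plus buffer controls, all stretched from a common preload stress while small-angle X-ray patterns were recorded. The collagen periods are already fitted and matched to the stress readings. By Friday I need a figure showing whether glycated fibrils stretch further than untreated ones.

I could normalise each fascicle to its starting period, D₀, but what if glycation moved that? Doses this high can shorten it by 1–2 nm, and native fibrils gain only about 2.4 nm before yield. I might mistake a shorter start for a longer finish.

So I'll compare D₀ between groups first. If the shift is negligible, strain is fine. Otherwise, my figure will show stress against absolute D. I'll compare D at yield and the steepest slope of smoothed fibril stress against D, in MPa/nm. Percentages can go in a supporting table.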